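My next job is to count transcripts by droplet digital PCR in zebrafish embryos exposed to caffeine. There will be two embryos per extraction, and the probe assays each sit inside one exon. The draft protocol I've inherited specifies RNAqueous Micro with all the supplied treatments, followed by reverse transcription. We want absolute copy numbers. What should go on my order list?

A droplet lights up for genomic DNA just as for cDNA, and two-embryo RNAqueous preparations remain contaminated after the bundled DNase. Even another digest leaves some. I'll order RNeasy Plus Micro, since its gDNA Eliminator alone removes nearly all of it.

I also need genomic primers for elfa and loopern4, the multicopy repeat that detects what a gene assay overlooks. I'll run both by qPCR on 2 ng of RNA, omitting reverse transcription, against water and a working genomic DNA control. If elfa appears or loopern4 is strong, I'll digest with Heat&Run and retest before making droplets.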